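The "inactive" tetanus toxin control can slightly alter branching in a Drosophila interneuron that expresses it throughout most of development. If you compare active toxin only with this control, your baseline may differ from normal without your knowing. The evidence is thin, amounting to a passing observation of IMPTNT-V in the adult serotonergic CSD neuron, whose arbors still look broadly normal.

The cause is unknown. Residual toxin activity is possible, but so is an effect of the stock's genetic background, and the difference may simply be sampling variation. Its size and direction aren't established, and it shouldn't be assumed for other stocks, other neurons or briefer expression. Do not assume that the control is active or apply a correction for it.

The principle holds regardless. A control that shifts in the same direction as the treatment shrinks the measured effect. With only those two groups, a null result could mean that neither changed or that both did.

In any neuron where a subtle difference matters, run three genotypes with the same driver and reporter: reporter only, inactive toxin and active toxin. This costs one extra cross. Compare each toxin line with the reporter-only flies and with the other line, giving confidence intervals. A workable way to score branching is to count dendritic and terminal branch points separately in singly labeled neurons, since active toxin can move them in opposite directions.

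To check the control, rear it alongside reporter-only flies and score both blind. If the confidence interval excludes every shift that matters, use the control alone for that neuron, driver and readout. Otherwise, keep both groups. If there is a shift, examine reporter brightness, a backcrossed stock and an unrelated transgene before blaming residual activity.

Before attributing an active-toxin phenotype to lost neural activity, also silence the neuron with UAS-EGFP-Kir2.1, at the cost of another genotype. In this interneuron, Kir2.1 reproduces the toxin's dendritic overgrowth, supporting a role for activity there, but reduces terminal branching less than the toxin does.

The inactive toxin alone is enough for detecting a large effect, such as a more than threefold increase in dendritic branches during pupal regrowth. It is also the right comparison for asking what intact toxin does beyond the expression of a nearly identical protein. Use two groups for those purposes, and add the reporter-only group whenever your conclusion depends on a small effect, a null result or an exact effect size.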